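What does it cost to tell a model part of the answer? In protein crystallography, one may declare a bound metal to be zinc when it is really the lighter manganese. Refinement accommodates the mistake by lowering the amount of metal or smearing its position, and the structure still looks convincing.

In brain imaging, a standard atlas tells software where to expect each tissue. The resulting labels carry the atlas's bias, apparently gaining white matter at the expense of gray. The mechanisms differ, but in each an untested input distorts the estimates.

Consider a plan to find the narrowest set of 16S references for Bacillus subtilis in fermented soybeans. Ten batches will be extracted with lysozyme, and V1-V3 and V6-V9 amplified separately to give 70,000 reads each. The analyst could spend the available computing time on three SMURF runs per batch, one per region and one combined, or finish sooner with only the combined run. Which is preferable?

The combined run also receives part of its answer in advance, and must accommodate it. Its counterpart to the declared metal or atlas is equal contribution across amplified regions. When PCR favours one region, references amplifying only there can take up the excess, while sequencing errors admit near-duplicates. B. subtilis may thus gain false candidates.

Choose the three runs. Joint reconstruction fits counts without intersecting lists, and a substantial minority of species fare better with one region. Hold the settings constant, gather all B. subtilis groups, split each frequency evenly among members, and normalize to p. Report each ambiguity, exp(−Σ p ln p). Since shorter need not mean correct, accept the narrowest list provisionally and check it against both regions' reads.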